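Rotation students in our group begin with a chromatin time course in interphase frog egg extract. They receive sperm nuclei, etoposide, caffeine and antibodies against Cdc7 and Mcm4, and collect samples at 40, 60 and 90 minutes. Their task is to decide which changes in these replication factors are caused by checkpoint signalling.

Most newcomers combine everything immediately, but etoposide then holds topoisomerase II on decondensing chromatin, producing small, Cdc7-poor nuclei even without checkpoint signalling.

1. Let nuclei assemble for roughly 30 minutes before adding etoposide, which avoids this defect.
2. Keep a time-zero comparison, since laboratories differ and your extract needs checking.
3. Assess caffeine rescue separately for each protein. If only Mcm4 phosphorylation returns, its loss probably required both checkpoint-driven phosphatase activity and removal of the normal Cdc7 surplus.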